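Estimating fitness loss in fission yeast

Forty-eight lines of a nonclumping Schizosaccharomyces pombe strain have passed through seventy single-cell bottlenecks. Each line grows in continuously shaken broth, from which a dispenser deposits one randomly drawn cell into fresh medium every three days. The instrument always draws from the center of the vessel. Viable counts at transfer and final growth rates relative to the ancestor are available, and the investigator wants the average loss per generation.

These data arise as one cell multiplies into a population and one descendant starts the next. When that population is a colony on agar, position matters: repeated center sampling tends to give slower, hardier lines than edge sampling, so the whole colony must first be suspended. Shaken broth is already mixed, and its center represents the entire culture. The existing procedure therefore stands. Sum log₂N over transfers, where N is viable cells per culture, and divide each line's fractional growth loss by that total. Average across lines, remembering that ordinary competition during growth still operates.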